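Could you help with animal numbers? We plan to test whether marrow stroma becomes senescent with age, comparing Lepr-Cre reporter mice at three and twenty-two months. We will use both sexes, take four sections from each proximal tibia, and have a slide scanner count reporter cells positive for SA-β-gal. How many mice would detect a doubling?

Before calculating, consider what would be doubling. You are identifying cells by a mark acquired long before measurement, and lasting marks can end up on things they were never meant to identify. In antibody secretion assays, stray antibody sticks to the capture particle holding another cell, making a non-secretor look productive.

Your mark passes by descent. Stromal cells that become adipocytes keep the reporter, and old tibias accumulate fat. After repeated marrow injury, the lineage's SA-β-gal and p16 lie mainly in adipocytes. Ageing may differ, but if it behaves similarly, extra mice will only make an overestimate more precise.

Run a pilot with perilipin and LepR antibodies, on adjacent sections if necessary, checking ownership of the signal in z-stacks. Count adipocytes and perilipin-negative, LepR-positive stroma separately, recording abundance and positive fraction for each mouse. Keep the sexes apart, since females can accumulate more fat. Then calculate your group size from the between-mouse variation in the stromal fraction alone.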